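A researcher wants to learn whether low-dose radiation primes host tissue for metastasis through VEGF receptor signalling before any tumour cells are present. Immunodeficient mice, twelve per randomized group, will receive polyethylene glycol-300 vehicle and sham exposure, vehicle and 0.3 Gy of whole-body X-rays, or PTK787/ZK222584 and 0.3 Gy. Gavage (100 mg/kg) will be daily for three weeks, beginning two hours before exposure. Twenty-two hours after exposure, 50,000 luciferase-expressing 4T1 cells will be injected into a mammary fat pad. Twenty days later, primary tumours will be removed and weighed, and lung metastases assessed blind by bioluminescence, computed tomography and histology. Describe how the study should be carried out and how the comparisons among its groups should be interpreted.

Let's draw the timeline. We give the first dose, irradiate two hours later, and implant cells 22 hours after that. The tumour cells are never irradiated, so comparing the two vehicle groups tests an effect on the host.

Could the first dose linger until implantation? PTK787 clears within hours, so little should remain from that dose. But we keep dosing for three weeks, throughout tumour growth and spread. Blocking VEGF receptors then can suppress tumour angiogenesis and metastasis without any radiation, plausibly by as much as 0.3 Gy increases them. We would therefore expect fewer metastases in the drug group whether or not priming uses VEGF signalling. We have no drug-only group to reveal this, and adjusting for tumour weight cannot separate the two effects.

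So we should change the design. We give a single dose two hours before exposure and add an inhibitor plus sham group, making four groups of twelve. We confirm in satellite mice that the drug has cleared and receptor signalling has recovered by implantation, delaying implantation in all groups if necessary. Then we weigh tumours and score lungs blind at day 20 as planned.

More metastasis with radiation in the vehicle groups supports host priming. If that increase shrinks with the brief inhibitor treatment, tested as an interaction, while drug alone changes little, we have support for early VEGF receptor involvement, allowing for the drug's related kinase targets. As written, the third group cannot establish that mechanism or its timing.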